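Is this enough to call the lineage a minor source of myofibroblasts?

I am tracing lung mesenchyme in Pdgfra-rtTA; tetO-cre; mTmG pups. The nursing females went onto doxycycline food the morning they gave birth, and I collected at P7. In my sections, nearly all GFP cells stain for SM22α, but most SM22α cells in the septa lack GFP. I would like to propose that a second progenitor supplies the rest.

What stands out is that the pups were never dosed directly. They depended on milk, which probably transfers too little doxycycline, so your GFP-negative myofibroblasts may simply have escaped recombination. Finding SM22α in nearly every green cell does not exclude this, because sparse and thorough labeling can give identical fate proportions.

Stain your remaining sections for PDGFRα and score the share of those cells that carry GFP. Then repeat the trace, giving every pup 100 mg/kg doxycycline intraperitoneally at P0. For a 1.6 g newborn, that means 16 µL of a 10 mg/mL solution in sterile saline, delivered through a 30-gauge or finer needle without leakage. Use plain food before birth and 625 mg/kg doxycycline chow for the mother from P0 to P7. Injecting her instead would not bypass the milk.

Compare coverage between the two regimens, with undosed mice of the same genotype for background. That check matters because support for injection is descriptive so far. Pursue a second progenitor only if many myofibroblasts stay unlabeled when coverage is high.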